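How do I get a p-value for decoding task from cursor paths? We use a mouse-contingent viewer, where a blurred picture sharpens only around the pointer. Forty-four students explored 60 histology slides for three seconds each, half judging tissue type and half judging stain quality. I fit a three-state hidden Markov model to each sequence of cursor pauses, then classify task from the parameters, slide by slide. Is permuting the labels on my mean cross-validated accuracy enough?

**Best answer:** No. HMM fitting starts from random values, and short sequences, from cursors or eyes, can settle into different solutions. Your permutations reuse one set of fits, so they cannot see that variation. Another seed could reverse your verdict, even with 60 slides averaged.

List ten or more seeds in advance, and do everything under each:

1. Refit all models, ordering their three states consistently.
2. Cross-validate each slide, using just the first principal component initially. Learn scaling, component and classifier from training students, both tasks together.
3. Reassign task labels among students about 2,000 times, repeating the cross-validation. Shuffled accuracy should average about 50%. Much more suggests leakage, which extra features worsen.

Publish mean accuracy, median accuracy, shuffled accuracy and p for every seed, without picking a winner. If only some are significant, call the finding fragile. If all agree, the computation is stable, though you haven't replicated anything. Evidence on the size of this problem is narrow, so let your table show it for cursor data. Compare pause counts and durations too, since they may catch differences the classifier misses.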